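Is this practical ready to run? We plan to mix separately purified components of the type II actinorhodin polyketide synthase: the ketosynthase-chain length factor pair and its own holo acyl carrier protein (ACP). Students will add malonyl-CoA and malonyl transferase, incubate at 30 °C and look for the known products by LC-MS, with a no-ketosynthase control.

**Best answer:** Whenever an enzyme is rebuilt from pieces, I ask whether purification has removed something that held them together, since contacts that rely on such support can fail without it. An ACP cut from an iterative type I synthase can accept malonyl groups yet give no product with its own active ketosynthase, possibly for want of its tether. That is why those assays should include free-standing *E. coli* ACP.

Your synthase, however, is type II. Its ACP is already a separate protein in the bacterium and finds the ketosynthase by diffusion, just as it will in your tubes. No tether has been lost, and this combination is the standard way to reconstitute the enzyme. Run the practical with the native ACP and the control that you planned.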